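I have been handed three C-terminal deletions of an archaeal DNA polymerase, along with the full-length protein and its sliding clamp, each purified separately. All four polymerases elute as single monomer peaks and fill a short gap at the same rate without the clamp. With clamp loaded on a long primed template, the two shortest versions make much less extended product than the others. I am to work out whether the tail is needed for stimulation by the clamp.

Can I trust a negative result from mixed proteins? I would doubt it if the enzyme relied on its partner to cover an aggregation-prone surface. A deletion made alone could then be spoiled before the assay, even though the intact enzyme recovered, and I would have to co-express each deletion with the partner.

But these deletions are monomeric and fill gaps at the normal rate by themselves. They came through purification as working enzymes, so there is no lost activity for a chaperone to have preserved. Mixing is the right experiment, and I will use the stocks I have.

I will match polymerase concentrations, titrate the clamp, and measure initial rates on the long template, including a reaction with everything except polymerase. For each construct, I will divide the rate with clamp by the rate without it. If extra clamp restores stimulation, the deletion probably weakens the interaction. If stimulation stays low throughout, I will report that the missing segment is needed for normal stimulation under these conditions, and measure clamp binding next.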